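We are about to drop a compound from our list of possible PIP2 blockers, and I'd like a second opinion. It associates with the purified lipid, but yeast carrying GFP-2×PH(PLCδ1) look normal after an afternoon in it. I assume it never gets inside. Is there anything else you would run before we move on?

That appearance is compatible with successful entry, since your sensor probably holds PIP2 too tightly to be dislodged while the lipid is plentiful. Make PIP2 scarcer and try again. Induce myristoylated p110α just enough that some cells lose membrane signal, then see whether treatment removes more labeling than it does in a kinase-dead strain. Alongside this, plate cells expressing the gentler soluble enzyme beside kinase-dead cells and look for selective growth inhibition. The precedent is limited to neomycin, but keep your compound if both tests show increased sensitivity.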